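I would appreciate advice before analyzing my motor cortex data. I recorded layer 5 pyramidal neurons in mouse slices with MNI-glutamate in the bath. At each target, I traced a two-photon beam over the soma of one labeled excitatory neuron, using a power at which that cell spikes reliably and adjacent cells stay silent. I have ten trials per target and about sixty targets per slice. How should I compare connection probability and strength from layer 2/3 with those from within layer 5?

You can use the standard analysis on these recordings. Uncaging underestimates connectivity when a broad one-photon flash excites many neurons together. Parvalbumin interneurons in the spot fire early and can prevent excitatory cells from spiking, which is the reason to silence them in such experiments. Your beam fires one excitatory neuron reliably and leaves its neighbors silent, so there is no competing interneuron volley, and silencing is unnecessary.

Align the trials to stimulation and choose a response window from your targets' spike latencies plus a short synaptic delay. Call a pair connected when EPSCs recur in that window more often than in matched baseline periods. Exclude slow, direct glutamate responses from targets lying on the recorded cell's dendrites.

For each source layer, divide connected targets by tested targets to obtain probability. For strength, average the response across trials for each connected pair, including failures. Compare layers at similar distances where possible, and account for targets sharing a recorded cell or animal. Mention that severed axons make slice estimates lower than those in intact cortex.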